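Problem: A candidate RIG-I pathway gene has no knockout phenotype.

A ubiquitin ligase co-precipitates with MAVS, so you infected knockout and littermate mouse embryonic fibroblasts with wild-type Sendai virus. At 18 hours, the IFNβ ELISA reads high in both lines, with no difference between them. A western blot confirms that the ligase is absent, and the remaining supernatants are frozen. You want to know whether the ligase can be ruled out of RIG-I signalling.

Most people first repeat the infection with more replicates. That improves precision, but wild-type Sendai can induce full interferon in cells missing a partial contributor, as it does in fibroblasts lacking TRAF6. Changing the stimulus matters most.

1. Infect both lines in parallel with wild-type Sendai and established attenuated strains deficient in the interferon antagonist C or V, matching dose and harvest time. Include Newcastle disease virus as an unrelated RIG-I trigger, and transfect in vitro-transcribed double-stranded RNA for a trigger without viral proteins. Check MDA5 with transfected long poly I:C.

2. Assay IL-6, IFNα and IFNβ, beginning today with the frozen supernatants. NF-κB can fail while interferon holds up. If IL-6 is low, confirm the defect by NF-κB DNA binding or IκBα transcripts.

3. Examine both IRF3 and IRF7, since normal IRF3 dimers can accompany reduced interferon. Follow IFNα transcripts other than α4 from early in the response, together with secreted protein, because the transcript difference can reverse by 24 hours. Resting fibroblasts have little IRF7, so express it equally in both lines to assess phosphorylation. Divide each phospho-IRF7 signal by total IRF7 at time zero, as stimulation degrades the protein.

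4. Restore the ligase and test for rescue with a stimulus that exposed a defect. Also check whether the knockout restricts viral replication less well.

Rescuable defects with several stimuli support a contribution, and any remaining interferon suggests a parallel route. If all stimuli and branches look normal, the ligase appears dispensable in these fibroblasts, although it could be redundant. Until then, report unchanged IFNβ for that virus and dose at 18 hours, leaving its role open.

Evidence for this masking is limited to one adaptor in mouse fibroblasts, with few repeats. Its frequency is unknown, and viral antagonism is an unproven explanation. Step 1 checks whether it affects your cells.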